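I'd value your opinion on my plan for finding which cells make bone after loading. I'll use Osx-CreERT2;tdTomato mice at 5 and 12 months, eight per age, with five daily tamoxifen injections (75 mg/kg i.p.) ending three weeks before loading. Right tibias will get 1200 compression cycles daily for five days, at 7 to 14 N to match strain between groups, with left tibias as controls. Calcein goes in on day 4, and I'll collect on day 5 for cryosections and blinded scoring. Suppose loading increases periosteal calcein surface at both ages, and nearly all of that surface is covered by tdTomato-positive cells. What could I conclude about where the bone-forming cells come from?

If this result misled you, the likeliest hidden step would be labelling after the pulse. An unlabelled progenitor could switch on Osx during loading and turn red through residual tamoxifen or leaky recombination, and your left tibias wouldn't reveal it. To explain nearly complete coverage, though, that would have to label most recruits within five days. Three weeks of washout should leave little active drug, and spontaneous recombination is far too slow to do that. A few loaded mice given no tamoxifen would document the leak.

Tamoxifen also acts on bone estrogen receptors, and its effects can outlast the drug. That could shift the size of the response, but both legs share the exposure, and loading still increases formation. It is unlikely to switch the source of nearly all the responding cells.

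You could reasonably conclude that, at both ages, the early periosteal response comes predominantly from cells that expressed Osx at the time of tamoxifen, or their descendants, with little direct contribution from Osx-negative progenitors. That pool includes osteoblasts, lining cells and committed precursors, so the label won't distinguish reactivation from proliferation, although adding EdU would help. The conclusion covers these five days and leaves later recruitment open.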